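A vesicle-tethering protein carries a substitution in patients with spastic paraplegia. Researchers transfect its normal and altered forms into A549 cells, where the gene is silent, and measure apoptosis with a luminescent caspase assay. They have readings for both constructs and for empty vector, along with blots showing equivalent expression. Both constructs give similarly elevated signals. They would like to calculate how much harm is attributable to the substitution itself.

Cells can respond to the summed activity of proteins that share a job, including paralogs of a silent gene. As a working model, let P be resident paralog activity, and let W and V be the normal activity supplied by wild type and variant. Let f describe death from excess activity, equal to zero below a tolerated level, and let G be toxicity unique to the variant.

Relative to healthy vector cells, the signals are:

Wild type = 1 + f(P + W)

Variant = 1 + f(P + V) + G

Their gap is D = G + f(P + V) − f(P + W). When V is below W, wild-type overload can offset G, so equal signals cannot establish harmlessness. Lowering P until both f terms vanish leaves D = G.

Hence, identify any abundant paralog and transfect all three plasmids after paralog siRNA and after control siRNA. Confirm depletion, equivalent expression and vector health. Divide by the corresponding vector signal, then test D(knockdown) − D(control) across independent experiments. Wild type falling to 1 while the variant stays elevated supports toxic gain of function.

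This additive model is unproven, and altered binding to the paralog could contribute. Check the conclusion at native expression in patient cells and corrected counterparts.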